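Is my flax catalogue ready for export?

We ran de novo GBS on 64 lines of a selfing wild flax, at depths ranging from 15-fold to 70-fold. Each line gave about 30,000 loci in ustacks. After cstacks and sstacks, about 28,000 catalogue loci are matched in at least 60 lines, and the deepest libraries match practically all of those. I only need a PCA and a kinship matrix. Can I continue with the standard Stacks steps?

You can. The thing to rule out at this stage is that cstacks has silently shed tags common to many samples. When that happens, individuals have plenty of loci but only a small fraction appear widely shared, and greater depth can make the yield worse. The remedy is to merge sample-labelled consensuses through ustacks at `-m 1`, apply a presence filter, and collapse tags of at least 98% identity before aligning reads.

Your counts show that this has not happened. Out of roughly 30,000 loci per line, 28,000 are shared by almost the whole panel, including the deepest libraries. Another merger would have very little left to recover. Such complete matching also argues against widespread splitting of alleles into different catalogue entries.

Keep the catalogue, and carry on through tsv2bam, gstacks and populations. Apply your normal missing-data and allele-frequency filters, and remove unusually heterozygous loci, which may be paralogs in a selfer. Export one SNP per locus with `--write-single-snp`, then calculate the PCA and kinship matrix.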